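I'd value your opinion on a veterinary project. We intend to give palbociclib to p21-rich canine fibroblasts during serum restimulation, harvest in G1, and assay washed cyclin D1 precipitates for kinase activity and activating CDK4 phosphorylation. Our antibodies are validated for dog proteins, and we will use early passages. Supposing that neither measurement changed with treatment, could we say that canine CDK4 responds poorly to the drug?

Most people would ask about antibody cross-reactivity, but your validation answers that. The harder issue is inferring what an enzyme did inside a cell from its behaviour after isolation. An inhibitor that binds reversibly is usually lost along the way. Treatment may also rearrange the enzyme's partnerships, so that a decline in one kind of complex is invisible in a sample containing several.

Your cyclin antibody will pool CDK4 that has p21 with CDK4 that lacks it, and the washes should release the drug. You might therefore announce a species difference that doesn't exist.

Your supposed result is just what responsive human colon carcinoma cells give. Their pRb phosphorylation drops, while cyclin D1 precipitates remain active and phosphorylated on T172. Their p21 precipitates lose both properties, probably because the drug leaves active complexes p21-free. This rests on qualitative blots from one line, so treat it as a possibility to test in dog cells.

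Run a dose series including 250 nM, and measure phosphorylated against total pRb in whole lysates. Then take cyclin D1 and p21 pull-downs from each lysate, without assuming that they will agree, and measure activity, CDK4, cyclin and p21 in both. If cellular phospho-pRb falls, the cells are responding, however active the cyclin beads remain.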